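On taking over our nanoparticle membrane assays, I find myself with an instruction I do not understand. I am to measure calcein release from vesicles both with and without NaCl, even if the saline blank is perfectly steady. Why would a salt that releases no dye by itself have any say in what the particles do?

The effect is clear, although its cause is unsettled. Fluid phosphocholine vesicles leak rapidly when 10 nm citrate-stabilised gold and NaCl are both present, and barely at all with just one. My steady blank never tests the combination.

I can see two candidate explanations. Ions may stiffen the bilayer, so that adsorbing gold opens brief defects where it would otherwise bend the membrane. Or charge screening may make the gold aggregate or stick harder, perhaps assisted by an osmotic imbalance.

I do not have to choose between them, because leaving out NaCl exposes dependence on the medium either way. Sucrose can supply the osmotic support, and matching both media to the measured internal osmolarity separates ionic from osmotic effects. With that gold I expect release only in saline. For other particles it is an open question, and release in both media would mean that added salt is unnecessary.

I will therefore split every vesicle batch between sucrose and saline, run each with and without particles, and report two control-subtracted results, each with its medium named.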